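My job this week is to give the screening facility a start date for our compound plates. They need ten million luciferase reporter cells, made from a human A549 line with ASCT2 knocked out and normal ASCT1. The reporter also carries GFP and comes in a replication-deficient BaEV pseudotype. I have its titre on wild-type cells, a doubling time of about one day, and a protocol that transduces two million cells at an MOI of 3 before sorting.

The usual move would be to assume somewhat fewer positives, allow a spare week and send the date. That treats ASCT1 as a nearly equal substitute. In fact, human ASCT1 is so inefficient for BaEV vector entry, however well it drives fusion, that our wild-type titre could be a thousandfold too optimistic.

Before promising anything, I will measure GFP at three doses in this knockout, beside wild-type cells and a control missing both transporters. I will gather about 100 positive events and subtract background to obtain f. That step matters most, because the expected gap comes from sparse work in another cell line.

My founder count is the number sorted × f × recovery, and expansion takes log2(10,000,000/founders) doublings. Sorting two million with f = 0.001 and 50% recovery leaves 1,000 founders, needing over thirteen doublings. I had pictured about four. Those rare founders might also be unrepresentative, so I would have to recheck both transporters after expansion.

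Since we only need reporter delivery, I will propose VSV-G and schedule from its pilot.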